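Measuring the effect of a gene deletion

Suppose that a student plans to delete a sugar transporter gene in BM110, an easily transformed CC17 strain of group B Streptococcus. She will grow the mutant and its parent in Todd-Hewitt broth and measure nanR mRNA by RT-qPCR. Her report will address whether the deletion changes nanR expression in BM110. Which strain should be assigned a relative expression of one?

The parent should be the calibrator, as in any ordinary knockout comparison.

BM110 misleads when its nanR level is taken to represent CC17. About 90% of that lineage carries the restriction-modification system SagCOH1II, which obstructs transformation and elevates nanR mRNA through methylation. BM110 has no such system, and its level is correspondingly low.

The student's question, however, stays within one genetic background. Both parent and mutant lack SagCOH1II, so carriage cannot account for any difference between them. Substituting a carrier such as COH1 would mix the effect of the deletion with the differences between two strains.

She should grow independent cultures of each strain, harvest them at the same OD600, and amplify nanR and gyrA. For each culture, ΔCt is the nanR Ct minus the gyrA Ct. Subtracting the parent's mean ΔCt from the mutant's gives ΔΔCt, and the fold change is 2^(−ΔΔCt) when both assays are close to 100% efficient. She sets parental BM110 to one and reports the result for that background.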